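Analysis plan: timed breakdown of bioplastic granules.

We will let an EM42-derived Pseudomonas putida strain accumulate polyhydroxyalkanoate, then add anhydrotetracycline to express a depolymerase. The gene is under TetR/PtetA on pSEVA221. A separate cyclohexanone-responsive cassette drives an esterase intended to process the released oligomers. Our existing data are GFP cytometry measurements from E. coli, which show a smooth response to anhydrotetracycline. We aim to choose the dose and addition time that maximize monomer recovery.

We will first establish whether the depolymerase can be kept off. A TetR/PtetA cassette that behaves well in E. coli can be nearly fully expressed in uninduced P. putida, and a low-copy backbone does not prevent this. Our working expectation is about 1-fold induction. Simply adding a higher baseline to the E. coli curve could leave us optimizing an addition that changes nothing.

Support for this expectation is thin, and the cause is unknown. Other groups obtain weak to strong induction from Tet designs, including some with the same name, so we will test our own.

1. We will replace the depolymerase gene with GFP, keeping the rest of the cassette and backbone identical.
2. We will split cultures of E. coli and the production strain between no inducer and 0.5 µM anhydrotetracycline. Cytometry samples will be taken at zero, one and two hours.
3. We will measure empty-vector cells of each host in parallel. Uninduced cells cannot define the negative gate, because they may already be bright.
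4. For each host and time, we will calculate fold induction from medians as (induced − empty)/(uninduced − empty).
5. We will classify expression as constitutive if both peaks overlap well above empty vector and the ratio is near one. Normal switching in E. coli will confirm that the reporter and inducer stock work. We will titrate only if the production strain's peaks separate.
6. If expression is constitutive, we will change or retune the regulator and repeat the test, because our process requires accumulation before breakdown. Any cultures already grown will be treated as having expressed depolymerase since transformation.
7. We will test the cyclohexanone switch separately by measuring esterase activity with and without inducer against empty vector, since it too may act uninduced.

We will compare monomer recovery across doses and addition times once both switches have passed.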